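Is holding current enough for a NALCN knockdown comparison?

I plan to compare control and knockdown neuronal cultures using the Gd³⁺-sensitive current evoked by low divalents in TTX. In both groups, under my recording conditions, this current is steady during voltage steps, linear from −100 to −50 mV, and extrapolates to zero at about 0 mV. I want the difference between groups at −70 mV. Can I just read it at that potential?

Yes, measure at −70 mV and compare the groups directly.

A reading at rest becomes misleading when the response is a mixture. In cultured mouse neocortical neurons at room temperature, lowering both divalents gives a Gd³⁺-sensitive response that reverses near −60 mV, with outward current that activates and inactivates at −60 and −50 mV. An opposing current may be concealing NALCN there. For that pattern, a workable estimate comes from scaling the −100 mV response by driving force.

Your current is steady, linear and headed for zero near 0 mV in both groups, so it shows neither sign of that mixture. Scaling would return essentially the number you can measure directly.

Here is how to proceed:

1. Keep 1 µM TTX in all baths, so that voltage-gated sodium channels don't contribute when the divalents fall.
2. Hold at −70 mV and record the settled current in normal and then low divalents. Concentrations of 1.1 and 0.2 mM each of Ca²⁺ and Mg²⁺ work, but stay with the conditions to which your linear relation applies.
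3. Repeat the pair in 10 µM Gd³⁺.
4. For each neuron, calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Follow seal stability throughout. Leak through a weak seal also increases in low Ca²⁺ and is blocked by Gd³⁺, so a straight line alone doesn't identify the channel.
6. Compare the subtracted currents between control and knockdown cells. A reduction with knockdown is what ties the response to NALCN.

Describe the result as the current evoked by lowering divalents, since that is what the subtraction measures. If you later change cell type or internal solution, look at the voltage dependence again. For the present comparison, go ahead with the holding current at −70 mV.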